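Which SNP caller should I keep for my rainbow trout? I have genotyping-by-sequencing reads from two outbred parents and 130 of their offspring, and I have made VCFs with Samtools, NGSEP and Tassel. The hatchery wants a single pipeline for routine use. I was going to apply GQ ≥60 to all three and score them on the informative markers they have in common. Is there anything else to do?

Score each complete VCF. A caller that overcalls heterozygotes invents SNPs at monomorphic sites, even under strict GQ filtering, yet can look fine on shared informative markers.

Drop unrelated or poorly sequenced fish, repeats and fixed alternative sites, then require about 80% of fish called after GQ filtering. With n fish called, calculate heterozygosity, Ho = heterozygotes/n, and MAF = minor allele copies/(2n). Classify on these, since parental calls can fail.

| Site statistics | Cross | Errors to count |
|---|---|---|
| Ho <0.2 | AA×AA | All calls carrying the minor allele |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous offspring, heterozygous parents |

GQ 60 means different things to different callers, so try several cutoffs. Define yield as calls in the middle two rows. Compare first-row and middle-row errors separately at equal yield, and plot last-row errors against that row's calls. Watch the first row most closely, because callers can differ there by more than tenfold. This cannot reveal falsely heterozygous offspring in the middle rows.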